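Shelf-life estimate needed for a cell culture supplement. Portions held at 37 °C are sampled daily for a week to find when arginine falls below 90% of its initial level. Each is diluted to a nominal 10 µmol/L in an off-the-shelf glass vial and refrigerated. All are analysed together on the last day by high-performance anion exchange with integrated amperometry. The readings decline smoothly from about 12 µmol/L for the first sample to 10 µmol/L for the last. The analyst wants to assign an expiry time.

Check the vials before fitting a decay curve. The first sample has spent the longest in glass, so storage alone could create this slope. Arginine passes through the column almost unretained and merges with a peak from unwashed glass. That peak builds from under 1 µmol/L to roughly 2 to 3 µmol/L over a refrigerated week. Running everything together with fresh standards does not remove it.

1. Fill vials from the same box with pure water on successive days, refrigerate them, and inject them together with a fresh blank. The typical amounts are only loosely established, so your own blanks must decide.
2. Express each peak as apparent arginine, b. The bias at true concentration C is about 100 × b/C percent. At 10 µmol/L, b must stay below 0.5 µmol/L to keep it under 5%.
3. If the blanks rise with age, repeat the series with polypropylene for samples, standards, and blanks. Detergent washing can clear fresh glass blanks, but its benefit during storage is unproven.
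4. Estimate the time to 90% only from the repeated series.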